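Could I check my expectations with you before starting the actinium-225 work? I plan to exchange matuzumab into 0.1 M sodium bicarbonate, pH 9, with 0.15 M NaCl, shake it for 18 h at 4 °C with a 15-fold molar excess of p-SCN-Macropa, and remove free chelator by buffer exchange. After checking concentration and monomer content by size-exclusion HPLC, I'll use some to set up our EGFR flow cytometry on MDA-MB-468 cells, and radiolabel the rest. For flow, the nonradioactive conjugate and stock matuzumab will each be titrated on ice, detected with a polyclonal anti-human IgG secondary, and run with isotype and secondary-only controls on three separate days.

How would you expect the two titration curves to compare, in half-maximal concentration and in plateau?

The isothiocyanate reacts with accessible amines, mostly lysines, so my first thought is whether a chelator could land in the binding site and weaken EGFR binding. With a 15-fold excess in the cold, and some reagent lost to hydrolysis, I'd expect roughly one to a few chelators per antibody, spread over some 80 to 90 lysines. To shift the curve substantially, a lysine essential for binding would have to be unusually reactive, or the loading would have to be much heavier. Nothing here suggests either, and most molecules should keep both binding sites intact.

Overnight at pH 9 and 4 °C is mild for an IgG, and your HPLC check covers aggregation and concentration errors. The polyclonal secondary recognises many epitopes, so a few small adducts should barely affect detection. Both preparations see the same abundant EGFR, with internalisation suppressed on ice.

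I'd expect nearly overlapping curves, with half-maximal concentrations probably in the low nanomolar range and within about twofold of each other, and essentially the same plateau.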